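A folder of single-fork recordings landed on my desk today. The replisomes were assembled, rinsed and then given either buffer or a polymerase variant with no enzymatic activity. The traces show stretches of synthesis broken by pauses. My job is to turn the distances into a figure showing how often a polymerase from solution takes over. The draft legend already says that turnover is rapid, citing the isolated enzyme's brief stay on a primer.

That legend is premature, because contact with the helicase may retain an enzyme that would otherwise fall off quickly.

What could the variant actually do? It could expel the resident, cutting runs short. It could occupy a primer already vacated, leaving runs unchanged. Or it could attach to the helicase and stabilize it, extending them. The first and third effects could cancel, so these two datasets cannot supply a turnover rate.

The essential missing recording uses active polymerase at the variant's concentration. If both forms extend runs alike, binding probably explains the gain. If the dead form gives shorter runs than the active one, I have evidence for exchange.

I will split traces wherever speed stays below a tenth of the mean for at least three seconds, and tabulate individual runs apart from total distance. Restarts with only dead enzyme in solution will tell me that the original polymerase stayed through the pause. Inactive tethers will give my resolution, and I will exclude unresolved bins from exponential fits. With a baseline near that limit, I should trust an absence of shortening more than any fold increase.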